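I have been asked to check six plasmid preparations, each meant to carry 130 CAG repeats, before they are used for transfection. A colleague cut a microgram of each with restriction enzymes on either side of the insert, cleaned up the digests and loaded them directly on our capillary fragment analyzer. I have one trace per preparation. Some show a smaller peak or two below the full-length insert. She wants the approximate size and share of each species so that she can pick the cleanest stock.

The main thing is to trace what happened between the DNA tube and the detector, and here it was only cut, cleaned and loaded. That means I can read these traces as they stand.

Minor peaks from a long repeat would worry me in a PCR of expanded brain DNA. Those can shift and change height between reactions, possibly because a handful of templates supply most of the product, so each sample needs several independent amplifications. These digests involve no amplification. Each visible peak is the signal from a vast number of molecules already in the stock, leaving no opportunity for a lucky template to dominate.

I will confirm that digestion was complete, identify the backbone fragment and size the insert peaks against the ladder. Because the intercalating dye reports mass, I will divide each area by fragment length before calculating molar shares. One good trace per preparation is enough for this decision, and I will recommend the stock with the largest share of full-length insert.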